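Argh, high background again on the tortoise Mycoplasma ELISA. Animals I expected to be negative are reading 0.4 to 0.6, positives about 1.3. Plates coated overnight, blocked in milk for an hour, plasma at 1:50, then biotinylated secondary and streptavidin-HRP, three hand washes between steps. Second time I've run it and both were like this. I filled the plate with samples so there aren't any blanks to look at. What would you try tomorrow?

My best bet is nonspecific binding from plasma at 1:50, followed by too much secondary or streptavidin-HRP. Milk is also suspect because it contains biotin, and three hand washes may be too few.

Coat a test plate tonight, leaving some wells uncoated. Tomorrow, compare milk with 1 to 2% biotin-free BSA as blocker and diluent, running one positive and two expected negatives at 1:50, 1:100 and 1:200. Try your usual detection concentrations alongside fourfold lower ones. Include duplicate wells with no plasma, streptavidin-HRP alone and substrate alone. Wash five times with PBS containing 0.05% Tween 20, soaking for 30 seconds each time.

If the no-plasma wells are clean but negatives colour uncoated wells, plasma is sticking, so dilute further and use the better blocker. Colour without plasma points to the secondary, or to streptavidin-HRP if that also colours alone, so titrate down the culprit. Colour with substrate alone calls for fresh substrate. Keep whichever condition gives the best positive-to-negative ratio, aiming for negatives below about 0.2.

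If negatives stay high only on antigen, they may be recognising culture medium components in it, or have real or cross-reacting antibodies, since healthy-looking tortoises can be seropositive. In that case, try better-washed antigen, get a confirmed negative plasma and send a few samples to a reference laboratory.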